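Hippocampal tissue fixed in 4% paraformaldehyde can show little nitric oxide synthase in neurons that stain clearly after brief, light fixation. The stronger treatment probably blocks the antibody's binding sites, so correctly targeted neurons appear to be the wrong cell type.

Nerve terminals can similarly seem emptied of alpha-synuclein where that protein is aggregating. An antibody directed at the edge of the aggregate core misses protein that another, binding farther away, detects. Packing possibly conceals the first site. Both cases involve a target that is present but unseen.

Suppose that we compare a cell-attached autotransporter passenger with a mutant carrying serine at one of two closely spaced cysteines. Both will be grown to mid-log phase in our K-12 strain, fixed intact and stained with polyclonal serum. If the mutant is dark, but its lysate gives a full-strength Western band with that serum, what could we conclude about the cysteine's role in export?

Any conclusion would rest on a failure to bind, which covered sites produce as readily as missing protein. The substitution may do what fixation and aggregation seem to do in neurons, leading us to declare a dispensable cysteine essential. Since the suspected cause is the mutant's own fold, a second binding site is a better remedy to borrow than lighter fixation.

We could conclude only that this antibody does not detect the mutant on cells. One substitution can give exactly this pattern with export and function intact. Proceed as follows.

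1. Shave unfixed cells (10^9/mL) with 20 µg/mL proteinase K at 37°C, long enough to remove wild-type passenger while sparing a protease-sensitive periplasmic control. Stop and blot beside untreated cells.
2. Add a triple FLAG tag far from the substitution, confirm unchanged expression, and stain intact cells alongside untagged and export-defective controls.
3. Report export if these tests show exposure, and leave conflicts unresolved.
4. Report a defect only if the passenger lacks surface tag and release, and is digested only after permeabilization.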